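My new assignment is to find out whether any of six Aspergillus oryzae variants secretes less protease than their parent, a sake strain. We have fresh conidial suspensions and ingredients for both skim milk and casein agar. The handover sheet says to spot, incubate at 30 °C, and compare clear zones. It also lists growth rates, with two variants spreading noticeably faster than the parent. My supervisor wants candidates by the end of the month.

Those two fast variants could look deficient even if they secrete normally. Their mycelium may cover the agar as it clears, leaving no margin to measure. Reading sooner might only catch them before much enzyme has built up. The essential addition is therefore a week in the refrigerator after growth. The colonies should stand still while the protease they have released keeps moving outward and digesting slowly.

My procedure will be as follows.

1. I will pour replicate plates of uniform depth, keeping the nitrogen source constant within each medium. I will leave out nitrate, since it can erase weak halos.
2. I will spot roughly 1,000 conidia on each and allow three days at 30 °C.
3. I will trace each colony's edge on the dish and photograph it.
4. I will wrap the plates against drying and keep them at 4 °C for seven days.
5. On day 10, just before reading, I will flood the casein plates with 0.4 M trichloroacetic acid to precipitate intact protein and end the assay.
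6. I will tabulate colony diameter C, outer clearing diameter H, and halo width, (H − C)/2.

These timings are only lightly tested, and I cannot assume they resolve small differences. I will first photograph a pilot set through the cold week, checking that the parent clears past its edge, uninoculated agar stays cloudy, and no colony crosses its tracing. Continued spreading would rule out this method for that strain. If too little agar remains open, I will cut the warm phase, then fix the same timetable for all seven strains.

I will not call a variant protease-free just because it lacks a halo, since weak producers may clear milk but not casein. Cold development may also favor mobile or cold-active enzymes, and regulation differs in koji. Candidates will go on to supernatant assays at brewing pH and temperature.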